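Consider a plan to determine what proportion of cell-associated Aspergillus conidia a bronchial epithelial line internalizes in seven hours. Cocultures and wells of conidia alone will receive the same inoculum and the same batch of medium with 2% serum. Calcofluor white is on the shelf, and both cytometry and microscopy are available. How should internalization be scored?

Serum is a familiar worry because it reduces staining, but here it is equal in every well. What differs is that only some of the organisms face another, inhibitory cell type. Cells in trouble often lose the signal used to classify them, and so land in the wrong category. Cultured cells dying of a fluorescent reporter virus, for example, go dark and are scored as uninfected.

In this experiment the troubled cells are fungal. Epithelium suppresses their metabolism, and arrested germination probably limits the wall material that binds calcofluor. If unstained conidia were taken to be sheltered inside cells, modest uptake could appear nearly complete.

Cocultured conidia can thus be dim without being internal, which the conidia-only wells cannot reveal. Score them by location. Stain the whole inoculum first, fix at seven hours, and label host membranes with 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes. Acquire confocal z-stacks through the entire monolayer, examine 100–200 cell-associated conidia per well in orthogonal views, and report the percentage lying completely inside the cell boundary.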